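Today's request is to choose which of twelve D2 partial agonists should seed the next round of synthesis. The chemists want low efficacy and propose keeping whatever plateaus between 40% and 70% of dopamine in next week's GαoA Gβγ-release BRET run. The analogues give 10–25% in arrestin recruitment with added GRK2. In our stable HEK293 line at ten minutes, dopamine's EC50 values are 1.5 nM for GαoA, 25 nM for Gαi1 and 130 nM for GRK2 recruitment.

Would anything land in that window? It assumes that small arrestin responses grow into medium G protein responses. But dopamine gains nearly ninetyfold in potency from GRK2 to GαoA, so a small fraction of active receptors probably saturates the sensor. My prediction for all twelve is 95–100%. The rule would discard the very compounds we want.

Small differences near the top will not rescue it. With a slope of one, the fractional plateau is τ/(1 + τ), where τ is efficacy. Values of 10 and 100 give 91% and 99%, so a tenfold difference almost disappears.

I will base selection on Gαi1 maxima, where there is less amplification, and use arrestin to corroborate the order. Even Gαi1 can lift weak agonists to around three quarters of dopamine's response, so I will set the window relative to aripiprazole. Curves will run to about 10 µM with unconstrained maxima, because weak agonists gain less potency between assays than dopamine does. Read times must match to limit kinetic artefacts, and GRK2 must be controlled because adding it can roughly triple arrestin recruitment.

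The chemists may then read full GαoA curves and small arrestin curves as bias. To test that, I need a global operational fit for each pathway:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Here A is concentration and KA is the functional dissociation constant, with one system maximum Em and one slope n for all agonists. After subtracting dopamine's log(τ/KA) from each analogue's, I will flag only significant differences between pathways, checking both G proteins. Undetectable responses will be marked as unquantified.

Not every laboratory sees this ceiling, and lower expression or earlier reads may restore partial curves. A pilot plate should therefore recheck dopamine's potency and aripiprazole's plateau. If aripiprazole matches dopamine, the GαoA selection rule goes.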